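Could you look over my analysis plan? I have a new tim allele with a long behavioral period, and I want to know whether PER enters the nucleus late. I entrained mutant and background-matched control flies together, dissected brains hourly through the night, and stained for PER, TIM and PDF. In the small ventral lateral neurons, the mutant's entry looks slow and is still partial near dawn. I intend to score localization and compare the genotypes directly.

Go ahead. Slow, partial entry can mislead in cultured S2 cells, where some sublines appear short of importin α1 and need testing with and without extra importin. You are measuring pacemaker neurons in the fly, where the normal importin supply does not appear to limit period, so that culture check is unnecessary.

Score coded images as cytoplasmic, uniform or nuclear, treat each brain as a replicate, and compare the onset and extent of entry between genotypes. If the shift holds, report that the allele delays nuclear accumulation in these neurons.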